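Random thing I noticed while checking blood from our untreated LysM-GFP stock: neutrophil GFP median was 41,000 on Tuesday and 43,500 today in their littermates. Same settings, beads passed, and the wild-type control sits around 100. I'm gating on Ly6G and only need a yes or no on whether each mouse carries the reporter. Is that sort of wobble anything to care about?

No, that's about a 6% difference, well within normal variation between mice and staining days. Both readings are roughly 400 times your wild-type background, so these mice clearly carry the reporter.

Keep gating on Ly6G, include the wild-type control, and put your cutoff in the empty space between negatives and positives. Around 1,000 should do at these settings, with nearly all of a carrier's neutrophils above it.

If you ever need to distinguish heterozygotes from homozygotes, use PCR rather than brightness. For a yes or no, carry on as you are.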